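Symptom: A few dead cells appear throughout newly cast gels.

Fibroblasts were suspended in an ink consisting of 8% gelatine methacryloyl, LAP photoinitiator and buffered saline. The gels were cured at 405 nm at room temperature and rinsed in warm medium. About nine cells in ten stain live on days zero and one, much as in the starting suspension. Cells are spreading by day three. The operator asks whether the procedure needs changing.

Scattered dead cells normally carry over from harvesting and become trapped as the gel forms. Heavier, delayed losses are a concern when an ink contains a small toxic comonomer such as dimethylacrylamide, which can remain largely unreacted after setting and harms warm cells most. Those inks need curing and washing at 4 °C before any warming.

This ink contains no such comonomer, and survival matches the starting suspension. Continue with room-temperature curing, warm rinses and a routine day-seven stain. Adding refrigeration could stiffen these gels without protecting the cells.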